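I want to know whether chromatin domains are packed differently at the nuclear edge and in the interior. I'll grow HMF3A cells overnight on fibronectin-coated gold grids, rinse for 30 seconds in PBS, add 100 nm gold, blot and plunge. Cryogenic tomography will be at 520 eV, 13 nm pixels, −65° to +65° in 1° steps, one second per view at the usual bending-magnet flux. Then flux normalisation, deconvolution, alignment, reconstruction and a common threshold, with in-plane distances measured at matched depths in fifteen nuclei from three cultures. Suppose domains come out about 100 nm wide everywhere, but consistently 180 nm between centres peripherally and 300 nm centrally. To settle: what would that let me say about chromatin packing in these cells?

The domains have the same width in both regions, so the difference lies in their spacing. Centres are about 1.7 times farther apart in the interior, leaving gaps of roughly 200 nm against 80 nm at the edge. These distances span about 14 and 23 pixels and should be resolvable. Measuring in plane at matched depths avoids most of the trouble from missing-wedge elongation and depth-dependent focus.

Could the accumulated X-ray dose have created the patches? The series totals 131 seconds, an ordinary exposure for this method. That breaks chemical bonds, but vitreous ice holds the fragments nearly in place, and the contrast depends on where the carbon-rich mass sits. Making 100 nm domains would require moving material over tens of nanometres or more, which takes much heavier exposure or warming of the specimen. The edge and interior also receive similar doses, so damage offers no good reason for two reproducible spacings with one domain width. Dose does not change the interpretation.

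For similar arrangements, the number of domains per unit area scales as the inverse square of spacing, and (300/180)² is about 2.8.

I could therefore say that **in these HMF3A cells, chromatin forms domains of similar size, about 100 nm, that are packed more closely at the nuclear periphery**, with centres 40% closer together and roughly three times as many domains per unit area as in the interior.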